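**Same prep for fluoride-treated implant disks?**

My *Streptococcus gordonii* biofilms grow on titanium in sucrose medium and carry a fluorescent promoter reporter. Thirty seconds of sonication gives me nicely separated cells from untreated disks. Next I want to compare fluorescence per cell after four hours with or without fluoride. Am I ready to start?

Check the fluoride disks first. Stress can make *S. mutans* biofilms resist sonication within hours, apparently because an induced lectin grips the matrix. Whether your species does this needs testing, but discarding unbroken clumps could remove your strongest responders.

Sonicate both groups for increasing times. In at least three fields per sample, measure what proportion of cell area lies in objects larger than pairs. Give every disk the shortest time that makes this proportion similarly low in both groups, and verify that controls lose neither brightness nor viability.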